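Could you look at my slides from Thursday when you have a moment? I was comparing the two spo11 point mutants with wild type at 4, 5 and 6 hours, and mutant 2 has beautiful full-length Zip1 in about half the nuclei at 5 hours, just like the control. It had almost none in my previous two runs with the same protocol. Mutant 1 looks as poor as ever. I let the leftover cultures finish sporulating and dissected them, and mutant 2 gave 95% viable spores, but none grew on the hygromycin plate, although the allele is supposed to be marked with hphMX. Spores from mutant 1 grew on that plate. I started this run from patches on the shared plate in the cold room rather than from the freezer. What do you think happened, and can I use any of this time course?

Thursday's "mutant 2" was almost certainly a different strain, most likely wild type from a mislabelled or overgrown patch. I can't see the slides here, but normal Zip1, 95% viability and no hygromycin resistance all agree. A revertant or suppressor should keep hphMX, and even a heterozygote would give two resistant spores per tetrad. Mutant 1's growth shows that the plate supports resistant cells.

To confirm it:

- Streak the shared patch, any leftover culture and the frozen stock on hygromycin, with wild type as a negative control. I expect only the frozen stock to grow.
- Sequence across the mutation in the frozen stock and Thursday's spores. If the stock is also wrong, go back to the verified haploid parents.

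Exclude all of Thursday's mutant 2 data, and don't count it as an extra wild-type replicate. Your two earlier runs stand, provided they came from a correct stock. The wild type and mutant 1 comparison is probably usable, but sequence mutant 1 from this run first, since it came from the same plate and hygromycin cannot distinguish alleles carrying the same marker.

Repeat mutant 2 alongside wild type from fresh single colonies out of the freezer, patching each on hygromycin as you inoculate. Please also flag the shared plate today, and keep it until the checks are done.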